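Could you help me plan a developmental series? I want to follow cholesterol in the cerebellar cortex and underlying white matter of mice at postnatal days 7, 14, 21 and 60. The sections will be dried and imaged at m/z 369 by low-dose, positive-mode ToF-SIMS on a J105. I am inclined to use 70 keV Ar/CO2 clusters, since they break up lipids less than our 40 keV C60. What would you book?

I would book water clusters, because your series needs grey matter. In dried mouse brain, your Ar/CO2 beam yields less m/z 369 than the harsher C60 and barely registers cerebellar grey matter. Even C60 shows grey matter in some laboratories and nearly misses it in others.

First take a spare section and image neighbouring untouched patches of cortex with water and Ar/CO2, in positive mode at one dose. A water advantage far exceeding patch-to-patch variation means Ar/CO2 is under-detecting cholesterol there. With that confirmed, run all four ages with water.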